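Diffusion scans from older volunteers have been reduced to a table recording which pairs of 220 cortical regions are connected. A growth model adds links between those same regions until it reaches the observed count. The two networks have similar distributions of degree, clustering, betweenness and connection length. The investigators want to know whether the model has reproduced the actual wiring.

Measure long-edge recovery separately, as shared edges over 90 mm divided by empirical edges over 90 mm, and rank-correlate regional degrees.

The need follows from cortical geometry. Nearby regions share neighbours, so short edges tend to close triangles. Moving them, even at matched length, shifts the clustering distribution and raises max(KS), the largest gap between cumulative distributions. Moving long edges breaks fewer triangles but does more to reassign hubs. Distributions discard region labels, so that reassignment barely registers. Hence close distributions mainly support short-range structure, and long-range placement needs its own test.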